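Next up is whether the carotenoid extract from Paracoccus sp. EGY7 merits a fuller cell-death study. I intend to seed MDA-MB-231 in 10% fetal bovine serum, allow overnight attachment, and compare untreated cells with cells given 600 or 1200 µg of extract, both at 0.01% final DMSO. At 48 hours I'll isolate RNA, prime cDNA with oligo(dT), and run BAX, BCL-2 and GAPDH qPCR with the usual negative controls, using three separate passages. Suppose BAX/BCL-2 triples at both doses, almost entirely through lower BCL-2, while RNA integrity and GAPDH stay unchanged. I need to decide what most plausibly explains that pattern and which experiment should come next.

The treated cells differ from the untreated cells in receiving DMSO as well as extract, so a solvent effect would not cancel. Identical DMSO at both doses could even explain identical responses. However, 0.01% is only about 1.4 mM, tenfold below the routinely tolerated 0.1%. Removing roughly two thirds of BCL-2 mRNA would plausibly require tens of times more, making the solvent an unlikely cause.

Normalization errors cancel more reliably. GAPDH drops out of the BAX/BCL-2 ratio, and although degradation can affect transcripts unequally with oligo(dT) priming, intact RNA and steady BAX and GAPDH leave little room for a threefold artefact.

Delivery is less certain. In an illustrative 2 mL well, 0.01% DMSO is 0.2 µL, which cannot dissolve 600 to 1200 µg of extract. If those masses really enter the well, much of the carotenoid will be suspended or carried by serum proteins and lipoproteins. Both doses could then supply a similar available concentration. The flat response could therefore reflect saturated delivery or a biological plateau, and it says little about potency.

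The most plausible explanation is a real, extract-induced fall in BCL-2 mRNA that has levelled off by the lower dose. This merits follow-up, although it establishes neither cell death nor that carotenoids are the active constituents. The next experiment should measure apoptosis directly, using annexin V with a viability dye and caspase-3/7 activity at 24, 48 and 72 hours, with a BCL-2 immunoblot alongside. It should use a dilution series extending well below the present doses, expressed in µg/mL and checked for precipitate, with matched vehicle wells and unstained treated cells to account for pigment interference.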